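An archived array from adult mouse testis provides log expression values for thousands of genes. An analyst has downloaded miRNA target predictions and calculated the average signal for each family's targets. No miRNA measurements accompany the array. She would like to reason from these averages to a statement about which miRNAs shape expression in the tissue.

Reversing the order of the averages would wrongly label the families with the highest targets as the scarcest. A simple model shows the difficulty.

Write a family's target shift from the background as D = B − R. Here B collects the differences due to the genes and their other regulators, while R is repression by this family. R generally grows with abundance but cannot fall below zero.

A large R can make D negative, so lowered targets suggest abundance. Once the miRNA is too scarce to act, however, D is approximately B. Many unshifted families plausibly meet that condition already, leaving B to distinguish them from raised families. This fits the lack of a detectable abundance difference between the two groups. Raised sets also tend to have longer, GC-poorer 3′UTRs, though these are not proven causes.

The procedure follows from the model:

1. Repression must be observable, so keep present genes, or those above median signal if calls are missing.
2. False targets dilute R, so use conserved seed matches such as TargetScan's.
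3. Shared seeds imply shared targets, so combine families and require over 50 expressed targets.
4. To limit B, use all expressed predicted targets as background.
5. Only negative D is informative, so run lower-tailed Wilcoxon rank sum and Welch tests on log expression.
6. Calculate the ratio of targets below to targets above the background median.
7. Accept families meeting two of three criteria: p < 0.1 in one test, p < 0.1 in the other, or membership in a similarly sized list of top ratios. Label the remainder "no detected repression."

Since B never vanishes reliably, expect errors. Repeat with random sets and another profile, examine UTR length and GC content, and compare measured miRNAs in each shifted group with the unshifted group. Confirm repression by controlled inhibition. Individual family members and purely translational effects remain unresolved.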